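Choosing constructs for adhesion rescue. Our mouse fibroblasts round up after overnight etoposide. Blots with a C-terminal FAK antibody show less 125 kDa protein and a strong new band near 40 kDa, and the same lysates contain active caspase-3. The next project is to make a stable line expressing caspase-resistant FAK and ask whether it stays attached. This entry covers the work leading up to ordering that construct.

The rescue assumes that FAK is being cut. However, DNA damage can induce FRNK, a separately transcribed 40 kDa protein matching FAK's C terminus, while FAK disappears independently.

1. Before ordering anything, treat cells lacking full-length FAK alongside wild-type cells. Verify that the allele disrupts an upstream exon and spares the FRNK transcription unit. This test matters most, because a band that appears without FAK cannot be its fragment.
2. Repeat the treatment in wild-type cells with QVD-OPh, and confirm caspase inhibition. FRNK will persist, whereas a caspase product should disappear.
3. Run RT-PCR for FRNK's unique first exon, a FAK-only region and a shared region. FRNK induction raises the first and third. Shared primers alone cannot tell the transcripts apart.
4. Order the resistant construct only if the evidence supports cleavage. Endogenous FRNK will appear whichever mutant you express, making a failed rescue easy to misread.
5. If the evidence favors FRNK, delete its specific noncoding region and measure attachment in those cells. Track FAK separately, because removing FRNK need not prevent its decline.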